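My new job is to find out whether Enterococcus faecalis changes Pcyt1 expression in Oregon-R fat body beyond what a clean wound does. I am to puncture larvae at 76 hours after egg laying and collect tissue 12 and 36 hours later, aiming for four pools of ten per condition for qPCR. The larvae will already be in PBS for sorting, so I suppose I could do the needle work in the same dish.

That dish is where I could lose my samples. Early third instars pierced in PBS can push gut and fat body out of the wound, and I need them whole for another 36 hours. Mineral oil might stop that, so I'll try it first.

The bacteria will have to go on beforehand, as a quick dip at OD600 10 in PBS. Then I'll move the larvae into 50 µL of oil on eight parafilm sheets and pierce the flank of abdominal segment 7 or 8. Clean-wound and unwounded controls, needed at both times, get clean oil. They all sit in oil on ice for ten minutes before feeding. Among the wounded, I'll keep only those with a dark clot and nothing protruding. Since injury itself raises Pcyt1 early on, my key contrast is infected against clean-wounded.

To choose the medium, I'll alternate about 30 larvae in each, with needle, site and chilling fixed, and tally extrusions and next-day clotted survivors. Two poor yields mean fixing my technique, and two good ones mean keeping PBS. If oil clearly wins, I'll switch.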